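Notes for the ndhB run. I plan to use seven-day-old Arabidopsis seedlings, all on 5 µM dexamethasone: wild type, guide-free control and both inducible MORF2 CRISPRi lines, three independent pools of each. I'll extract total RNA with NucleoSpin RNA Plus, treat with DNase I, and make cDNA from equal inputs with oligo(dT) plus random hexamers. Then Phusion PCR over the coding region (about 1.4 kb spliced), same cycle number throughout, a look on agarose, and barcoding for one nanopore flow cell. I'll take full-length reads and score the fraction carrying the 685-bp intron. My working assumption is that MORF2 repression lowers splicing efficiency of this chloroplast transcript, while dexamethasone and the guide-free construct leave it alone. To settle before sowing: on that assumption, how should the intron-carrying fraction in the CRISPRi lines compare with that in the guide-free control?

I am comparing two products of unequal length, about 1.4 kb spliced and 2.1 kb unspliced. Reverse transcription, PCR and nanopore loading will all tend to favour the shorter one, as will keeping only full-length reads. My intron-carrying fraction will therefore probably be too low in every sample.

Does that cancel? If the long form is recovered with a constant relative efficiency, the bias cancels in the ratio of unspliced-to-spliced odds between groups, but not exactly in the ratio of fractions. As an illustration, halving recovery turns true fractions of 20% and 50% into about 11% and 33%. The numbers change while the order survives. Equal RNA input does not guarantee equal ndhB template, so samples could reach plateau at different cycles and acquire somewhat different biases. To reverse a twofold change in odds, however, the bias itself would have to differ more than twofold, in the opposing direction. With shared primers, adequate extension time and modest cycling, that seems unlikely.

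I also have to consider plastid DNA, which is abundant and looks just like unspliced cDNA. It would count for more in seedlings with less ndhB RNA. But the kit's DNA removal column followed by DNase I should leave little relative to this transcript, and a no-RT reaction will confirm that. Dexamethasone and the construct backbone are shared with the guide-free control, so neither confounds the comparison.

On my assumption, both CRISPRi lines should show a higher intron-carrying fraction than the guide-free control, which should resemble wild type. I can sow as planned. I will treat the percentages as relative measures of intron retention, and use the odds ratio to describe the size of the change.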